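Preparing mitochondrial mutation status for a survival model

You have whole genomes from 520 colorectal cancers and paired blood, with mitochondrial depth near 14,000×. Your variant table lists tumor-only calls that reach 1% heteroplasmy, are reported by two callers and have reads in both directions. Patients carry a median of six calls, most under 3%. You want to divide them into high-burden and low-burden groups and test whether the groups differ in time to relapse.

Recount each patient's mutations above 5% heteroplasmy before assigning groups. Six calls crowded near the cutoff could be a severalfold overcount, so your groups might reflect technical error. Depth only reduces sampling noise. A systematic error can fool both callers, occur on both strands and fall just short of the cutoff in blood.

Then test whether any lower calls can be restored.

1. Use calls above 5% in tumor and below 1% in blood as a reference, requiring both callers and two reads per strand. Drop positions 513–525 and 3105–3109.
2. Plot substitutions by strand and trinucleotide context. Expect mainly heavy-strand C>T and light-strand T>C. Plot the control region separately, since its bias reverses.
3. Repeat for 1–2%, 2–3% and 3–5%, watching for fading strand bias and extra transversions, especially T>G.
4. Lower the cutoff only if every added bin resembles the reference.

Fix the threshold before looking at relapse, and leave abnormal bins out of the model as unresolved. If most patients now have zero to two mutations, redefine the groups accordingly.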